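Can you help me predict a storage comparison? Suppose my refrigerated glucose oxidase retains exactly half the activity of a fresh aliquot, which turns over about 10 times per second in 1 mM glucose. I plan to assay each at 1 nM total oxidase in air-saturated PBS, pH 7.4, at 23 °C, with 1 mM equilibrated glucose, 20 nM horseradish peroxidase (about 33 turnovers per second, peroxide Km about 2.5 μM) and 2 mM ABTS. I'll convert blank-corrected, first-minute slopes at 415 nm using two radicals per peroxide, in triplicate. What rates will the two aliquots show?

Glucose oxidase makes one peroxide per glucose, and peroxidase uses that peroxide to make two ABTS radicals. Peroxide builds up until it is consumed as fast as it is made, after which colour formation tracks the oxidase.

Could the peroxidase fall behind and flatten the difference between your aliquots? Its capacity is 20 nM × 33 per second, or 660 nM per second, against a supply of only 10 nM per second from the fresh oxidase. Peroxide therefore settles near 40 nM, far below the Km, with a time constant of about 4 seconds. That lag trims a fitted first-minute slope by only a few percent, and by almost the same fraction for both aliquots. With 2 mM ABTS in vast excess over peroxide and less than 0.1% of it oxidised, two radicals per peroxide is the right conversion. Glucose and oxygen barely change in that minute.

Expect about 10 nM peroxide per second from the fresh aliquot and 5 nM per second from the refrigerated one, corresponding to 10 and 5 turnovers per second per total enzyme. Taking an extinction coefficient of roughly 36,000 per molar per centimetre and a 1 cm path, the slopes at 415 nm will be about 0.043 and 0.022 absorbance units per minute. The stored aliquot will read half as active as the fresh one.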